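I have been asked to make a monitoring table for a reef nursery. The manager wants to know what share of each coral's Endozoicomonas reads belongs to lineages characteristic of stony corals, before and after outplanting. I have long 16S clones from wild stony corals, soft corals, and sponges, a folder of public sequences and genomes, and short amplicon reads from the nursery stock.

My table will only be as good as the lineages I define. Endozoicomonas can carry divergent 16S copies, so clades from a pooled tree could put one symbiont in several columns. I could even label a gene variant as coral-specific.

I therefore need copy types before anything else. I will align clones and references of at least 1,400 bases with individual copies from complete genomes, seeking blocks that differ within strains and recur between them. There is no accepted identity cutoff, so those blocks will be my criteria. Every public sequence gets typed too, and doubtful ones stay out.

I will keep the type with the most references. Losing around a third would be unsurprising, but I must count losses by host and analyze any other substantial type separately.

Next I will realign with MAFFT Q-INS-i, adding Hahella and Zooshikella as outgroups. I need parsimony and maximum-likelihood trees with 1,000 bootstraps each, and a converged Bayesian run. GTR with gamma rates will serve for the latter two.

How much will they agree? For each fully resolved pair with n tips, I will divide the splits unique to either tree by 2(n − 3). That can come to roughly two-thirds, so my columns must come from the strict consensus, preferably from host clades spanning several colonies, reefs, and studies.

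Only then can I handle the nursery reads. I will remove other types, flag fragments lacking diagnostic positions, and apply a naive Bayesian classifier trained on my clades with an 80% confidence threshold. Shares will refer to the retained type. Unassigned reads may simply carry too little information.

Finally, I will mark types and hosts on an unfiltered tree to see whether any strain straddles clades. My report will explain that agreeing methods can share bias, and that distinguishing symbionts of closely related corals may take genomes.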